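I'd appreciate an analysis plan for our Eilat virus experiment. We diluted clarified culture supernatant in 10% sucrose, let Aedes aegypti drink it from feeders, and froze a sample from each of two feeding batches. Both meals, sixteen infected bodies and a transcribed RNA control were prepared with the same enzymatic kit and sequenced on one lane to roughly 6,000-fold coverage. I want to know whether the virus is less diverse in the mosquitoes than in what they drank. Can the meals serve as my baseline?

Viral RNA that has sat in blood can acquire an excess of rare G>U calls, probably because oxidized guanine pairs with adenine during copying. The evidence is limited, but it is the reason to compare all twelve substitution types between a bloodmeal and the bodies before accepting that meal as a baseline. Your meals were supernatant in sucrose, so that source of damage is absent. Use them as your baseline and run the standard analysis.

1. Trim adapters and poor-quality bases, then align every library to the consensus of your stock with the same settings.
2. Subsample to a common depth and keep the positions that are well covered in all samples. Deeper libraries otherwise reveal more rare variants. Note any body with very little viral RNA, since extra reads cannot make up for few templates.
3. Use the transcribed RNA control to estimate error from reverse transcription, amplification and sequencing. Set your calling threshold from that background, because an arbitrary 2% cutoff could discard much of the real input variation.
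4. Call variants in each sample separately, with identical quality and strand filters. Keep every substitution type, including G>U.
5. Calculate diversity at each site as 1 − Σp², where p is the frequency of each allele. Average across all retained positions, including invariant ones, and record the number of variants too.
6. Compare each body with the meal from its own batch. Report the mean difference with a confidence interval, using mosquitoes as the replicates, and show the two batches separately.
7. Plot each variant's frequency in the meal against its frequency in each body to see what was lost, retained or newly detected.

If the bodies are consistently less diverse, report a loss of diversity during infection. That result alone will not tell you whether a bottleneck or selection caused it.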